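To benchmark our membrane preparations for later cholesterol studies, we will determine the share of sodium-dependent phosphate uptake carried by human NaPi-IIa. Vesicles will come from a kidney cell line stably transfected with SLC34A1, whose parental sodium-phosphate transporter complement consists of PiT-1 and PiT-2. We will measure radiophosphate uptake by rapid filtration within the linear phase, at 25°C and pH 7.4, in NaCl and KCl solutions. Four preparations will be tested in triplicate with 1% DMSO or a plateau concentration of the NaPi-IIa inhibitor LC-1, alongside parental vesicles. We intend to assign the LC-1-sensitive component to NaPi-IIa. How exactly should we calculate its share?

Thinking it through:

The denominator must be sodium-dependent uptake, so uptake in KCl is first subtracted from uptake in NaCl to remove binding, filter retention and sodium-independent entry. Sampling in the linear phase makes these differences usable as rates. DMSO can alter membrane permeability, but its effect should largely cancel with the final concentration at 1% in both arms.

The more consequential question is whether LC-1 also inhibits PiT-1 or PiT-2, since a plateau shows saturation of an effect without proving selectivity. A hydrophobic compound could also make vesicles leaky and dissipate the sodium gradient. Either action would inflate the share assigned to NaPi-IIa. However, the parental vesicles contain both PiT proteins in essentially the same membrane, so the planned comparison would expose either effect. The stated transporter complement also excludes NaPi-IIb and NaPi-IIc as alternative targets. The design therefore already tests its main assumption.

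For each preparation, average the triplicates and express the rates per milligram of protein. Let A be the NaCl rate minus the KCl rate with DMSO, and let B be the same difference with LC-1. Calculate these for the parental vesicles too, where A and B should agree within error. A reproducible parental decrease would mean that the sensitive component could not be assigned wholly to NaPi-IIa.

With parental uptake unaffected, the assignment can be made with good confidence, and the NaPi-IIa share in the transfected vesicles is 100 × (A − B)/A percent. Calculate it separately for each preparation and report the mean and standard deviation of the four values.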